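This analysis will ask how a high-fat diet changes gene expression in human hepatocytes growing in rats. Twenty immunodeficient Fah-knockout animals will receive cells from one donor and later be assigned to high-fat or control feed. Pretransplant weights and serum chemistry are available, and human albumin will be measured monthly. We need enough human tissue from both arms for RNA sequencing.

Obtaining that tissue depends on ending each period of liver injury on a predetermined day. A weight threshold would miss dangerous injury in rats and leave few, selected survivors.

1. Because the regimen is only lightly validated, we will first confirm its dose and duration in untransplanted animals through survival, transaminases and fibrosis.
2. Recipients drinking 5 mg/L NTBC will get 30 mg/kg intraperitoneal retrorsine on day −14 and 2.5 million cells intraportally on day 0.
3. **From day −7 until harvest, water will alternate between 0.2 mg/L for seven days and 5 mg/L for four.** Weight loss or poor condition can bring rescue or euthanasia forward. Apparent health never delays rescue, as nine-day exposures can halve a cohort.
4. Around month seven, we will randomize diets within albumin strata, excluding stalled grafts beforehand.
5. Both arms will be harvested on the same cycle day, with human marker staining of whole sections from three lobes.
6. Most tissue will probably remain rat, so we will separate reads by species before comparing diets, treating each animal as one replicate.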